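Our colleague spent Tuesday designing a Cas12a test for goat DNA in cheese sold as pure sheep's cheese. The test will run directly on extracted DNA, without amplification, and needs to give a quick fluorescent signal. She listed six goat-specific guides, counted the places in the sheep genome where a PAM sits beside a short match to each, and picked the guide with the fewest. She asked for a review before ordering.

Those counts cannot settle the choice. Sheep DNA will delay the enzyme at such decoys, but guides with equally frequent decoys can be slowed by severalfold different amounts, probably because some linger longer at each. She should rerank by the seed, the first eight spacer bases beside the PAM, read on the guide strand. Five or more purines come first, then low GC. Pyrimidine-rich seeds, especially uracil-rich ones, tend to suffer most. This trend is untested in sheep DNA, so she should order several guides and keep whichever reaches half its plateau soonest in that background.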